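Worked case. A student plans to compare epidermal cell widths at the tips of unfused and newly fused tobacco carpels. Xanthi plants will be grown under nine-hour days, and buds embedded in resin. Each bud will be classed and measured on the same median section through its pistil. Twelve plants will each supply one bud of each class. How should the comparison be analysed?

Grouping by a long-lasting feature can mislead when the groups are taken to represent events elsewhere, because those events may pass while the feature stays unchanged. Thus unfused tobacco carpels cannot specify an anther stage: under short days, the inner tapetum precedes fusion by about two days.

That error requires an inference from one organ to another, and this student makes none. Fusion is itself the condition of interest, and it is seen in the very section being measured.

The two classes can stand. Average the cell widths within each bud, take the difference between classes for each plant, and report the mean of the twelve paired differences with its confidence interval.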